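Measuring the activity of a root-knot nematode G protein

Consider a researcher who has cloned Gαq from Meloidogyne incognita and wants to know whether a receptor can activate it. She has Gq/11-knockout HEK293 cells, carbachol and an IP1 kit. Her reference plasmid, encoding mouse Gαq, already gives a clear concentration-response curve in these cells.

Introduce RIC-8A and M3 together with the nematode Gαq from the outset. A 10 cm dish takes 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. The mouse curve validates only the assay. A nematode protein may remain silent until both chaperone and additional receptor are present, possibly because folding and coupling each limit the signal. Thus, two additions that fail separately can be jointly necessary.

The evidence is narrow and reports differ. Verify the requirement by omitting either addition and both, pairing every mixture with a control lacking Gαq.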